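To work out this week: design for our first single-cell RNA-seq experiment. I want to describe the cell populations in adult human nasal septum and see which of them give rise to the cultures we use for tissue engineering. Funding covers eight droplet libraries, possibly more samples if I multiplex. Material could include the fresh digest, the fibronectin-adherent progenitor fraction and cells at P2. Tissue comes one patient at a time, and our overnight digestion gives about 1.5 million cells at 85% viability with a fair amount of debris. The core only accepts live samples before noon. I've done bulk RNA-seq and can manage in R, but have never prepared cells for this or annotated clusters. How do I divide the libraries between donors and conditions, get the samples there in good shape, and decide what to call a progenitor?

I'd run four donors with all three conditions, fixing samples as they arrive for 10x Flex, which removes the noon deadline. Ask the core now whether they'll accept fixed cells. Barcode each donor's three samples into one library, targeting 5,000 cells per sample, and keep the remaining budget for a pilot and more donors, after pricing the kits.

If they insist on live cells, use two libraries per donor: fresh digest, then hashtagged P2 cultures from adherent and unselected cells.

- Rehearse on one digest. Wash twice in PBS with 0.04% BSA (300 g, five minutes), strain at 40 µm, and sort live nucleated cells if debris persists. Aim for over 90% viability. For live runs, finish digestion by 8 am and deliver on ice at 1,000 cells/µL.
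- Label the fibronectin fraction "adherent", since about half of fresh septal cells can attach in 20 minutes, far more than are progenitors. This varies between labs, so count yours in the rehearsal. If it's that high, you should have enough to fix uncultured, and I'd give Flex's fourth barcode to the unattached cells to see what adhesion selects.
- In Seurat, remove ambient RNA and doublets, then annotate chondrocytes (COL2A1, ACAN), perichondrial cells (COL1A1), endothelium (PECAM1) and immune cells (PTPRC). Compare conditions by donor-level pseudobulk.
- Call a cluster a candidate progenitor if it recurs across donors, is distinct from mature cell types and isn't just digestion stress (FOS, JUN). Adhesion is weak evidence, and CD44, CD90 and CD105 rise with culture anyway.

Expression similarity only suggests ancestry, so confirm by sorting candidates and testing colony formation, sustained clonal growth and cartilage production.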